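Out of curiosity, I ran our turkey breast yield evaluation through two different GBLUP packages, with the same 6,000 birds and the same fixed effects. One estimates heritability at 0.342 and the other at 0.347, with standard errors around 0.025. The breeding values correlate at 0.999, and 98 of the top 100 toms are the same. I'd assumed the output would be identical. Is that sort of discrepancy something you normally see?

Yes, that's entirely normal, and the two packages agree very well. The heritabilities differ by 0.005, only a fifth of a standard error, and with breeding values correlating at 0.999 you'd expect a couple of nearly tied toms to swap places at the cutoff.

Small differences like this usually come from the defaults:

1. The genomic relationship matrix may be built differently, through allele frequencies, scaling, marker filters or the handling of missing calls.
2. One package may blend in a little pedigree relationship or add a small constant to the diagonal so that the matrix can be inverted.
3. The REML algorithms may stop at slightly different points, and if either package uses Bayesian sampling, there will be some Monte Carlo noise too.

If you're curious which it is, give both packages the same relationship matrix with any further adjustment turned off. If a gap remains, fix the variance components at the same values as well, and the breeding values should then match almost to rounding error.

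There's nothing to correct, so use whichever is more convenient. Keep the version and settings the same between rounds so that software changes aren't mistaken for genetic change, and settle the borderline toms on leg soundness or relatedness to your other selections.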